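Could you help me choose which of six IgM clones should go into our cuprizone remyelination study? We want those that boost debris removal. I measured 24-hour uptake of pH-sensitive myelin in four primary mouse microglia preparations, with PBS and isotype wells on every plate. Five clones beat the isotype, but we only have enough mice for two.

Base your shortlist on improvement over PBS. An isotype IgM can itself reduce uptake, so beating it could send an inactive clone into mice.

For each preparation, subtract background and calculate clone/PBS, clone/isotype and isotype/PBS. Build confidence intervals on the log scale, then convert back. Keep clones whose clone/PBS interval exceeds 1, require the same of clone/isotype for specificity, and rank survivors by clone/PBS. Fewer than two may qualify. Suppression has not been widely replicated, so let isotype/PBS tell you whether it affected your screen.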